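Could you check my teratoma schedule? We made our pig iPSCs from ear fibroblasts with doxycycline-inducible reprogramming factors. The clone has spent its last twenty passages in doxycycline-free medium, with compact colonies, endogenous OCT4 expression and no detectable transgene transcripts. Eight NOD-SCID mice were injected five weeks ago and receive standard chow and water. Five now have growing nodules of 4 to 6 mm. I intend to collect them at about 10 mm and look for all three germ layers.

Go ahead as planned. Special timing matters when pig iPSCs still need doxycycline to self-renew, because their grafts can remain dependent and shrink quickly without it. Those tumors are grown on the drug and collected about a week after withdrawal.

Your clone has renewed itself for twenty passages without induction, and its transgenes are silent, so the ordinary assay applies. Keep the mice on plain water and harvest near 10 mm, within humane limits. Confirm the three germ layers by histology and staining, with a pig-specific marker to exclude mouse tissue.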